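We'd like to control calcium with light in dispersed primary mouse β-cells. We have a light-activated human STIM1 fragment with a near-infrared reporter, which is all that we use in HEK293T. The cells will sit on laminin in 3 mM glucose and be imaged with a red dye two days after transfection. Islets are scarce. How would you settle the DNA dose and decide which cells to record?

You are delivering half of a mechanism and relying on a new host for the rest. Whenever that is so, the useful dose depends on how much of the other half is waiting, and pushing past it may gain nothing or do harm.

The missing half here is the Orai channel. If you optimized for reporter brightness, you might spend your islets on conditions that understate what the actuator can do.

This actuator can give weaker calcium signals at higher expression. It does so in the HIT-T15 β-cell line, probably from an unfavourable ratio to Orai, whereas almost any expressing HEK293T cell responds. That is evidence from one line, and the actuator alone works well in hippocampal neurons, so your cells need their own test.

Start with a modest dose and record everything from barely positive to brilliant, counting nonresponders. Graph resting calcium and the fractional increase at roughly 100 seconds against brightness. On sister coverslips, try actuator and human Orai1 on one transcript, since matching channel makes HIT-T15 responses largely independent of expression. If the actuator alone shows no decline and responds well, keep it. If it declines, lower the dose, or switch to the pair once you have seen it restore the bright cells.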